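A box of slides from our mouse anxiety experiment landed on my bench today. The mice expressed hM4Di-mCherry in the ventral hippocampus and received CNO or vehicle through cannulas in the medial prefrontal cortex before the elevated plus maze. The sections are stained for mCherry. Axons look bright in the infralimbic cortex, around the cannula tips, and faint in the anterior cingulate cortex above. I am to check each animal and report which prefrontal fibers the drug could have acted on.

Can I take the faint cingulate label at face value? A receptor fusion can label less territory than the neurons really innervate. That matters when the ligand is systemic, because inhibition at the cell body can reduce output even from axons with no visible receptor. In such an experiment I would need an unfused reporter to see which projections were exposed.

These mice received CNO in the prefrontal cortex, far from the hippocampal cell bodies. To act directly on an axon there, the drug needs receptor on that axon. Receptor distribution is therefore the thing I want to measure, and the fusion stain shows it. The standard workup will do.

1. I will confirm that labeled cell bodies lie in the ventral hippocampus in each mouse and note any spread beyond it.
2. I will find each cannula tip and plot it on the atlas, without looking at the behavioral scores.
3. I will image matched infralimbic, prelimbic and cingulate sections at identical settings, using tissue without the virus to set background.
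4. I will measure labeled axon density in each region and immediately around each tip.
5. I will overlay the likely spread of the infusion. A dye infusion of the same volume gives a rough guide, although dye and CNO need not diffuse alike.
6. I will apply our usual inclusion rule, which requires a correctly placed injection and a tip within the receptor-positive field, and list any exclusions.

If the measurements bear out my first look, I will report that CNO was delivered among infralimbic axons rich in hM4Di-mCherry, with little detectable receptor in the cingulate cortex. The labeled fibers within reach of the infusion are the likely site of action. I do not need an additional tracing cohort to say that.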